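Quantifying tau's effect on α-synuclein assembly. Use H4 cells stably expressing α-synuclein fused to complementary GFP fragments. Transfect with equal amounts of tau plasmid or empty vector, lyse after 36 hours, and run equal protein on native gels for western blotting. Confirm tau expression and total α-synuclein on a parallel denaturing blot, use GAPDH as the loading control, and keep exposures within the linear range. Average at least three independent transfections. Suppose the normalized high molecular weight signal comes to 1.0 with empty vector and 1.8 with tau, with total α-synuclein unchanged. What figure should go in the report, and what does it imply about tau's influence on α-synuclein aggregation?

Report a 1.8-fold increase, or 80%, in high molecular weight α-synuclein relative to empty vector, with the variation across independent transfections. This indicates that tau promotes α-synuclein assembly into larger species in these cells.

Total α-synuclein is unchanged, loading is normalized and exposures are linear, so the increase reflects a shift in assembly state. Complemented GFP fragments bind almost irreversibly and can stabilize oligomers, but both groups carry the same reporter, so the tag alone would not produce the difference. Because native gels separate complexes without identifying their structure, describe the result as increased high molecular weight assemblies, which need not be fibrils.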